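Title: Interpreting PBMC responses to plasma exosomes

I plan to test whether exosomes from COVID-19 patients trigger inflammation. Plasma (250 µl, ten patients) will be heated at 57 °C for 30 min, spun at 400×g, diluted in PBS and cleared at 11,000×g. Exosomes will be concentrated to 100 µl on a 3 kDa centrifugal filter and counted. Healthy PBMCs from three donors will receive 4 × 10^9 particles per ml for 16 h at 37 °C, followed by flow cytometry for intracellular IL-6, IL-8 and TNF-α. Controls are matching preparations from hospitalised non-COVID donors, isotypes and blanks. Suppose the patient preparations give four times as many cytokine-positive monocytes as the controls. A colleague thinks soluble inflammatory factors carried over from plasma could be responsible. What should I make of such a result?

The colleague's concern turns on what the preparation removes. The two spins clear cells and larger debris, but exosomes are never pelleted or separated from soluble protein. A 3 kDa membrane retains cytokines, antibodies, immune complexes, acute-phase proteins and lipoproteins along with vesicles. Reducing 250 µl of plasma to 100 µl concentrates these by up to 2.5-fold, regardless of the intervening PBS dilution.

Heating at 57 °C inactivates complement but does not reliably destroy other stimulants. Dilution into culture may leave individual cytokines weak, but the cells could still receive the equivalent of roughly a percent to tens of percent plasma, depending on particle counts. That is ample for a plausible soluble effect. Dosing by particle number also delivers unequal plasma amounts, and hospitalised controls cannot resolve the issue because their soluble factors differ too.

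The fourfold result would show that concentrated, heated COVID-19 plasma activates more monocytes than control material. It could not be attributed to exosomes, and the colleague's explanation is entirely credible. Deciding requires size-exclusion separation, followed by testing vesicle fractions, protein fractions and vesicle-depleted concentrate at matched plasma equivalents. Activity that follows the vesicles and disappears on their depletion would support an exosome effect.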